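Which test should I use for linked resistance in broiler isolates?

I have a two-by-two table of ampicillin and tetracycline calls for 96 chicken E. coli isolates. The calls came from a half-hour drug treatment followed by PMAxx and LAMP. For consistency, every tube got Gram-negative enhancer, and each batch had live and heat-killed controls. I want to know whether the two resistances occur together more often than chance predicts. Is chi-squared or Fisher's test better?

Fisher's test is fine for independent isolates, but rebuild the table first. Doubly resistant isolates may be sitting in your "tetracycline only" cell.

PMAxx reports permeability, and ampicillin-treated resistant bacteria can lose their whole signal when enhancer is present. Without the antibiotic they tolerate it, which is why live and killed controls offer no warning. Don't remove it everywhere, though. With dye alone, tetracycline-susceptible bacteria can keep amplifying and look resistant.

For each antibiotic, set up a grid of known resistant and susceptible strains, drug present and absent, and three treatments: undyed, PMAxx, and PMAxx with 1× enhancer. Use around 10^7 CFU/mL with ampicillin at 16 µg/mL or tetracycline at 8 µg/mL for 30 minutes at 37°C. Stain at 25 µM for 10 minutes in darkness and photoactivate on ice for another 10.

Pick the treatment where the exposed resistant strain amplifies like live cells and the exposed susceptible strain goes negative. You will probably end up using enhancer only for tetracycline.

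Mark your current ampicillin negatives indeterminate and rerun them beside both exposed controls. The evidence behind these settings is slim, and miscalls still occur, so verify by broth microdilution before testing the association.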